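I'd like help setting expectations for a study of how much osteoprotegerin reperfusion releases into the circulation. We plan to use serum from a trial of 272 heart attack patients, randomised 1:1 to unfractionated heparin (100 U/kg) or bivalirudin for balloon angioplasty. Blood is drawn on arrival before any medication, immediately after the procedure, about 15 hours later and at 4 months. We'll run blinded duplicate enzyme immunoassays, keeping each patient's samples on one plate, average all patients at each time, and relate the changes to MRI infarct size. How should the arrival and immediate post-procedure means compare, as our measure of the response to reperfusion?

The obvious expectation is that the post-procedure mean will exceed the arrival mean, with the difference representing osteoprotegerin released as the artery reopens. Each patient is their own control, and keeping their samples on one plate makes that difference analytically sound.

That reading requires that nothing else between the draws moves osteoprotegerin much, so it matters which trial arms you are pooling. An intervention that altered reperfusion injury, such as postconditioning, might raise that question, but none is described here. Your arms differ in anticoagulant, and one of those drugs acts directly on your analyte.

Osteoprotegerin has a heparin-binding domain and is held on heparan sulfate in vessel walls. Heparin displaces it into the blood within minutes. At 100 U/kg, with a half-life of roughly an hour, heparin will still be active at the second draw. Bivalirudin, a peptide thrombin inhibitor, should have no comparable effect. Half your patients will therefore have a drug-induced rise that is absent from their arrival sample. For illustration, if heparin doubled the concentration and reperfusion did nothing, your pooled mean would still rise by 50%. That added variation would also blur any relationship with infarct size.

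Fortunately, randomisation lets you separate this out. Calculate paired changes within each arm. The difference between those changes estimates heparin's effect relative to bivalirudin. The change in the roughly 136 bivalirudin patients is your best estimate of the response around reperfusion, provided they received no appreciable heparin in flushes, although it also includes ongoing infarction and the procedure itself. Relate changes to MRI by arm. The arms should largely converge by 15 hours if heparin is not continued.

Expect the pooled mean to rise, driven mainly by the heparin arm. It will not measure release by reperfusion, so use the bivalirudin arm for that question.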